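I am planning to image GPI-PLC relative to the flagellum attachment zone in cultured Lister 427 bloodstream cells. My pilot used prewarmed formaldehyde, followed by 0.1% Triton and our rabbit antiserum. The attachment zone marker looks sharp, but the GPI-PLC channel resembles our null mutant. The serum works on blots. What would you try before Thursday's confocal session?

Chill and wash the live cells first, then fix them at 0°C. GPI-PLC can become undetectable after fixation at 37°C, probably because the moving VSG molecules are linked together above it. Cold fixation is thought to preserve gaps wide enough for antibodies. Extra Triton will not undo protein cross-links, and your internal marker says nothing about access within the coat.

Put PBS at pH 7.5 with 10 mM glucose and 40 mM sucrose on ice. Tip five volumes into the culture, centrifuge at 4°C, and wash once more to remove serum. Resuspend cold, combine 1:1 with chilled 6% paraformaldehyde, and leave on ice for 10 minutes. Avoid fixing on the bench, since intermediate temperatures reportedly weaken this signal.

Wash twice, settle on poly-lysine, and block for an hour in 5% BSA with 0.1 M methylamine before staining. Look for a patchy line along the flagellum, beside your marker, that is absent from identically treated null cells. A fluorescent fusion, which needs no antibody access, lets you check that chilling has not moved the protein.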